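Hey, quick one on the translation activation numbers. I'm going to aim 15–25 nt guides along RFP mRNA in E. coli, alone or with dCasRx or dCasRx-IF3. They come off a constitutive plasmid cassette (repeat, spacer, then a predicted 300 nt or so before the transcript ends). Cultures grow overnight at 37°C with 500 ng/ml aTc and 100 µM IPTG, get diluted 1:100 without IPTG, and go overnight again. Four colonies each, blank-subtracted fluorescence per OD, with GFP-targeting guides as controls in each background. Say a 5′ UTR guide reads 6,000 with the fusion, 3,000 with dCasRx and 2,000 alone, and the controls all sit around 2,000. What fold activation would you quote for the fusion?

I'll follow the guide first. It is transcribed as repeat, spacer and roughly 300 extra nucleotides. dCasRx can still process at the repeat, but with no second repeat downstream I wouldn't expect it to cut that tail off. The tail may persist or be trimmed by host nucleases, and it could reduce loading or interfere with pairing. Those effects would mostly lower the activity of the construct, without making its measured ratio wrong.

Could the tail create the signal, perhaps by opening the UTR or protecting the mRNA once the spacer binds? The same RNA without protein reads 2,000, exactly like its control, so it shows no activation by itself. The GFP guides carry the same tail and stay at 2,000 with either protein, which argues against a general effect. Any tail effect that needs dCasRx binding should also be present in the 3,000 reading. To explain the remaining doubling, it would have to act specifically with both this spacer and the IF3 fusion, and nothing here suggests that.

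Next I'll follow the RFP. Diluting 1:100 leaves about 1 µM IPTG, so the final signal combines diluted protein from the first night with whatever residual or leaky expression follows. That could make the ratio differ from one measured under full induction, but every culture gets the same treatment. For carryover alone to give threefold, the targeted fusion would have to finish at roughly a third of the control OD, which you would see. The equal controls also argue against either protein distorting fluorescence per OD through general burden.

I'd quote threefold activation, from 6,000 divided by the 2,000 for the GFP-guide control in the fusion background. Alongside it, I'd say that dCasRx alone gives 1.5-fold, so adding IF3 gives twofold over dCasRx with the same guide. Those figures describe RFP output per OD with this cassette and induction protocol.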